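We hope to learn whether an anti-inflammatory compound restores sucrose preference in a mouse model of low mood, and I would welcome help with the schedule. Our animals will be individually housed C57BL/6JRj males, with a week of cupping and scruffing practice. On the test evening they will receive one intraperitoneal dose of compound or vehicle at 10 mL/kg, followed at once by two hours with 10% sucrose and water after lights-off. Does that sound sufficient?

Add practice with real injections, because scruffing does not prevent the extra water drinking that follows an unfamiliar one. Expect roughly half a milliliter even after saline, with little change in sucrose intake. That lowers preference and could obscure the recovery you hope to see. Set aside about two weeks.

1. Obtain three or four steady, uninjected sessions, recording both fluids and correcting for empty-cage drip.
2. Give vehicle immediately before each session, daily, until the test evening. This is a workable schedule, although it isn't known to be the best.
3. Wait for water intake after injection to return to its uninjected range. Three sessions in a row is a sensible guide. Normal drinking on a day off doesn't count.
4. Use those last sessions as baseline, then test compound and vehicle groups together.
5. Analyze sucrose and water individually before interpreting preference. If every group drinks extra water, extend the vehicle injections and repeat the test.

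Let the water readings set the dosing date, and report both volumes with any claim of recovery.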